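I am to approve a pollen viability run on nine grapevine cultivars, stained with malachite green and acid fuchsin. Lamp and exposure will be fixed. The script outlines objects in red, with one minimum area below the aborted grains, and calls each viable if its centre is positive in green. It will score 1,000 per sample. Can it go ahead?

Drifting illumination would be the usual concern, but the settings are fixed. What catches my eye is the low size limit, since outlines can belong to the wrong object, as when a parasite-packed vessel in bird tissue passes for one giant parasite. Some grapevines have small stained blobs beside viable grains, probably extruded cytoplasm. Being visible only in green, they become extra viable grains when that channel is counted independently.

This script makes no independent green count. It uses green only to classify grains already found in red, and a blob has no red outline to classify. The low minimum simply keeps aborted grains in the total. I will approve the run unchanged and report the percentage of outlined grains that are positive.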